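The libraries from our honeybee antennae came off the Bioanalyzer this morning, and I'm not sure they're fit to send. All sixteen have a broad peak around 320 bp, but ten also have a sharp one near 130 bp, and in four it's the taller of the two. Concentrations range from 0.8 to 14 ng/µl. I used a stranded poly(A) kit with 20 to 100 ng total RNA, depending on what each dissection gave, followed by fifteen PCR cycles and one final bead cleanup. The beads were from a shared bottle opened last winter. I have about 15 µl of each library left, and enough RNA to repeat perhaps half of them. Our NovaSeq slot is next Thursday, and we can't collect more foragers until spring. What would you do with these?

I'd rescue these with another bead cleanup and keep Thursday's slot. The 320 bp peak is your library, and the 130 bp peak is almost certainly adapter dimer, which clusters preferentially on a NovaSeq. Low input is the likeliest cause, especially if the worst four had the least RNA. Old beads may have contributed, so use a fresh bottle.

Leave the six clean libraries alone. Bring the other ten to 50 µl, add 40 µl of well-mixed, room-temperature beads (0.8x), wash twice with fresh 80% ethanol, and elute in 15 µl without overdrying. Try one stronger library first, and keep the supernatants.

Rerun the Bioanalyzer, aiming for under about 0.5% dimer by molarity, or your facility's limit. The worst four may need a second round, and each can cost a quarter or more of the library. If any become too dilute, ask what the facility can accept before adding three or four PCR cycles and cleaning again. Quantify by qPCR once the dimer is gone, then pool. A remaining trace can be cleaned from the pool with less risk to weak samples.

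Save your RNA for libraries that still fail, and decide by Monday. Remake those with adapter diluted as the kit recommends for low input, and record the extra handling so you can check for batch effects.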